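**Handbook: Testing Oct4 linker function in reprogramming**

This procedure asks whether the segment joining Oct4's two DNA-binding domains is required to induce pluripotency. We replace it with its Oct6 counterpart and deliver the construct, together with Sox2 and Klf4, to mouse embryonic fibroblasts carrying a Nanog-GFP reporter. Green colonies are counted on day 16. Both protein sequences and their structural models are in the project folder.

The most consequential choice is where the donor segment ends. The homeodomain opens with a basic cluster, which is longer in Oct6. Exchanging equal numbers of residues can therefore add a cluster arginine beside Oct4's DNA-binding surface. This may abolish the activity of a chimera that would otherwise work in part, making a helpful linker look essential.

1. **Set the upstream cut from the structures.** Begin after the last structurally equivalent residue of the POU-specific domain, so that this domain stays intact.
2. **Mark the cluster in each parent separately.** Include every arginine and lysine in the run, because it can begin before the annotated homeodomain.
3. **Align the clusters at both ends.** Put a gap inside the shorter one. Do this by hand, since software can push the extra residue into the linker.
4. **Cut outside the clusters.** End Oct6 immediately before its cluster, and resume at the first residue of Oct4's. Accept any change in length, because padding with the next donor residue recreates the error.
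5. **Read through both finished junctions.** Confirm that the cluster has Oct4's sequence, length and charge, with no donor residue extending it. A gapless alignment does not establish this.
6. **Build alternatives wherever reasonable alignments disagree.** Make one with the disputed residue and one without. Consider a third with a neutral residue there, which helps distinguish charge from spacing.
7. **Assay all versions alongside wild type at matched expression.** Credit the linker only with the loss that persists across versions, since the remainder depends on the boundary.
8. **Compare exact junctions if you disagree with a published swap.** Constructs with the same name can encode different proteins.

The evidence is confined to this paralog pair in mouse fibroblasts and leaves open whether charge or spacing is responsible. For other donors, use steps 6 and 7 to check. Expect little benefit when both clusters have equal lengths and clear edges.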